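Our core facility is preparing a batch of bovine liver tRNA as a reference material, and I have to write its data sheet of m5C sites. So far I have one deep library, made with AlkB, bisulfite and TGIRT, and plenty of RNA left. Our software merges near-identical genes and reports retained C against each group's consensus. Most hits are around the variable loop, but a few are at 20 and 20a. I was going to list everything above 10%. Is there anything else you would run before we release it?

Reads showing C in a merged gene group can come from molecules that never had a cytosine at that position. Some members may encode U beneath a consensus C, and when that U bears acp3U, TGIRT frequently puts G in the cDNA. The modification withstands AlkB and occurs at 20, 20a and 20b, so your D-loop hits need more than a threshold.

1. Use the spare RNA to make untreated and AlkB-only libraries under the same reverse transcription conditions. More bisulfite depth will not settle this.
2. Expand each consensus into its expressed genes. Mark hits where some have C and others T. Hits with C throughout are free of this problem.
3. For marked hits, identify the AlkB-only reads by sequence differences away from the site, and record the proportion from C genes as f. Using the site itself would make the test circular.
4. Record how often the U-encoding transcripts show C in that library, as e. When the genes are too alike to separate, see whether groups with only U there show the signature. Do not borrow a rate from another protocol.
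5. Check the response to AlkB. Persistent mismatches at U point towards acp3U, whereas removable mismatches at C point towards m3C.
6. Calculate the background, (1−f)·e. For illustration, an even mixture with e = 0.3 gives 15%, passing your cutoff without any m5C. Dividing by f to allow for the U genes would turn that into 30%.
7. List a marked site only if it clearly exceeds this background or retains C in reads independently traced to C genes.
8. Review the rest against the recognised positions, including 34, 38, 48–50 and 72. Distrust stretches of retained C elsewhere in stems, and 5′ signals that trimming leading Ts could create.

For rejected D-loop hits, the sheet should say: "Probably a reverse transcription error at a modified uridine; not assigned as m5C." Name acp3U only tentatively unless you verify it independently.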